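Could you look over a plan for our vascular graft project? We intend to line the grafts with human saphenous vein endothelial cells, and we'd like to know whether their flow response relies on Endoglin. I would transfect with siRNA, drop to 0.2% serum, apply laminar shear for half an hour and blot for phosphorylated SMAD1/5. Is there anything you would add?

I would add full medium and a next-day harvest. In human umbilical vein cells, Endoglin knockdown weakens the signal under your conditions, yet in 20% serum it makes no detectable difference at half an hour and strongly increases the signal at 24 hours. Your plan could therefore show a dependence confined to starvation. Saphenous cells may behave differently, so test them directly. Shear knockdown and scrambled cultures in 20% fetal calf serum plus 50 µg/mL endothelial cell growth supplement, blot at both times, and base your verdict on those samples.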